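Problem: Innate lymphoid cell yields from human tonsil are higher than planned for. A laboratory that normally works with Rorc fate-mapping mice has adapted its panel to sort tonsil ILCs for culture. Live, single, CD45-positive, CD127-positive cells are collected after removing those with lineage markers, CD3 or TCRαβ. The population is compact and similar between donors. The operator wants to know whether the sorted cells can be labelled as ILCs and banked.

Possible cause: T cells with little surface receptor may be entering the sort. They share CD127 with ILCs and lose CD3 and TCR together, so neither double exclusion nor agreement between donors establishes purity. In Rorc fate-mapping mice, apparent T cells can form somewhere near 40 to 80 percent of the reporter-positive gate, and the fix is to remove CD5-positive cells.

Caution: That estimate comes from sparse mouse data and cannot be applied to tonsil. Some human ILCs express CD5, so discarding every positive cell could remove real ILCs.

Action: Add CD5 on a separate detector and view it inside the existing gate. Position the cutoff with a fluorescence-minus-one tube and the donor's T cells. Sort both fractions, then run quantitative PCR for TRAC and TRDC against αβ T cells, γδ T cells and a non-T-cell control. T-cell-like transcript levels support contamination, though they do not prove receptor rearrangement or exclude a mixture. Adopt the exclusion only after validating it in tonsil. Meanwhile, bank the fractions separately under their marker descriptions and keep each donor's CD5 plot.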